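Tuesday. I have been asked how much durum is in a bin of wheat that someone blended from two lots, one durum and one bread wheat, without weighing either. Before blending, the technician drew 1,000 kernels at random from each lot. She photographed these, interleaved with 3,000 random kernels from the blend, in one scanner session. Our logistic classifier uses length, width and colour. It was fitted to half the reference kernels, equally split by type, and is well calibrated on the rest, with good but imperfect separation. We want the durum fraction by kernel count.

The usual route is expectation-maximisation (EM) on the unlabelled scores, and its flaw is that it reads any change in those scores as a change in proportion. When a diagnostic model moves between hospitals, for example, both cases and non-cases may look slightly different. With class mean scores 0.3 apart, a stray shift of 0.03 passes for ten percentage points. If this grain came from another farm, I would need confirmed identities for a random sample.

Could durum in the blend look different from my reference durum? The references were drawn at random from the very lots that were blended, and everything was scanned together. The same holds for the bread wheat. Only the proportions have changed, which is exactly what EM assumes, so I will use it.

1. I will score all 3,000 blend kernels to get each durum probability p. Calibration has already been checked on the held-out references.

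2. I will start the unknown fraction π at the training fraction, t = 0.5.

3. For every kernel, I will calculate q from logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)].

4. I will replace π with the mean of q and repeat step 3, always from the original p, until π moves by less than 0.000001. Simply averaging p would leave the answer pulled towards one half.

5. For a 95% interval, I will resample the training kernels within each type and the blend kernels 1,000 times, refit and rerun each time, and take the 2.5th and 97.5th percentiles. A bootstrap cannot expose bias from differences between sources, but here the sources are identical.

I will report the final π and its interval as the durum fraction by count. There is no need to send blend kernels for genotyping.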